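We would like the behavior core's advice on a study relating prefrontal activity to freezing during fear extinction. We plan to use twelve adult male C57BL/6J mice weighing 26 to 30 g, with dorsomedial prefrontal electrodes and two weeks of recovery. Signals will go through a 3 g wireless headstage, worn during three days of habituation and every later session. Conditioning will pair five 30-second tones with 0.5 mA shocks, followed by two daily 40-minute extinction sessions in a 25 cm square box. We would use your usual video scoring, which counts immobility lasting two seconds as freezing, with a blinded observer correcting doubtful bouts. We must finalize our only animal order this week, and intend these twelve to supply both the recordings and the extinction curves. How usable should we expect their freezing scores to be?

The scores will be usable to the extent that immobility reflects fear. C57BL/6J mice generally condition well to five pairings at 0.5 mA, two weeks is a reasonable surgical recovery, and wireless recording removes cable movement that could confuse video scoring. A two-second threshold excludes brief pauses, and blinded review handles tracking errors.

The load is harder to dismiss. The headstage represents between 3/30 = 10% and 3/26 ≈ 11.5% of body weight, all on the head and before counting electrodes and cement. Three days of habituation should reduce novelty, but do not establish that a mouse will keep moving normally for 40 minutes. In a small, increasingly familiar box, a loaded animal may rest more, particularly late in the session.

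Would the scoring catch that? The software counts rest as freezing. An observer can recognize a curled, sleeping mouse, but one sitting still with its head lowered may look convincingly frozen and never be flagged. Pre-tone immobility would help reveal the problem, although it can also reflect fear. Nor would comparisons within animals remove it, since fatigue could grow just as fear declines. Extinction might then appear weak, and prefrontal activity associated with rest could be attributed to freezing.

With all twelve carrying the same load, there would be no clean reference, and no later order to supply one.

Early-session scores are therefore likely to be usable, but there is a substantial, unproven risk that later scores will be too inflated to give reliable extinction curves. The recommendation is to add about eight to ten mice to this week's order, run identically without headstages, to provide independent curves. In the recorded twelve, immobility should be interpreted as freezing only where pre-tone movement remains comparable to that group's.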